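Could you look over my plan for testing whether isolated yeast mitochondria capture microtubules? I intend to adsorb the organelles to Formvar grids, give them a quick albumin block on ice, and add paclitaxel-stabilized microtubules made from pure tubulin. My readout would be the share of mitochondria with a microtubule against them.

Add grids carrying latex beads about as large as your mitochondria, block them identically, and score them by the same rule. Microtubules polymerizing at 37°C adhere to empty hydrophilized Formvar despite brief cold blocking, and your stabilized ones might too. A further 15 minutes at 37°C in 10% goat serum with protease inhibitors is worth trying. Its partial benefit is known for tubulin rich in associated proteins, so first test your preparation on blocked grids without organelles. Claim capture only if mitochondria carry microtubules clearly more often than the beads do.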